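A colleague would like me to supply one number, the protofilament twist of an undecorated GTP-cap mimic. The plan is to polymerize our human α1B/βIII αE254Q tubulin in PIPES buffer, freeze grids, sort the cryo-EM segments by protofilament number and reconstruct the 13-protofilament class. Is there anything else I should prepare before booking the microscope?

Pure αE254Q would mislead me if I wanted wild-type assembly, since it grows and nucleates too quickly and curves more with EB3. For that, or for dimer rise, I'd use 20% αE254Q with 80% αE254N. But this request is only for twist in 13-protofilament microtubules, and there the pure mutant and the mixture are essentially the same. A second purification would gain me nothing. I'll freeze αE254Q without EB3 as planned, reconstruct that class and send my colleague the mimic's twist.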